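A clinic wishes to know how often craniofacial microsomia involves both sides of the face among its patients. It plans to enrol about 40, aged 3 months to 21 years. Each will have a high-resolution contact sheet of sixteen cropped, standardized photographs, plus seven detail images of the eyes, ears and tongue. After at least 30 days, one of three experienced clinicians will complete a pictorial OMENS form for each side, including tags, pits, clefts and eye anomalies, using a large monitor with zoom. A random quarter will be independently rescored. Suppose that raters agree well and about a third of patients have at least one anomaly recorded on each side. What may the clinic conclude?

Agreement between your raters shows that the scoring is reproducible, but they share the same photographs and so could share their errors. Still images can hide mild soft-tissue deficiency, nerve weakness or a tiny pit, while lighting and head rotation can suggest asymmetry. To move a third down to a sixth, however, about seven of your 40 patients would need a falsely abnormal second side. With standardized views, detail images and zoom, that seems unlikely, especially for discrete findings such as tags, clefts and malformed ears. A few missed findings are more plausible.

The reference for normal also matters. Orbit, jaw and soft tissue are judged partly against the opposite side, which is an imperfect standard when both are affected. That error does not cancel, and it tends to hide mild bilateral disease, as does earlier removal of tags. Ears, tags, pits and eye findings can be judged on their own, though, so much of your count escapes the comparison problem. Surgical histories would help recover removed features.

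Conversely, counting any anomaly admits incidental findings. Preauricular tags and pits occur in roughly one to a few percent of most populations, which might add one patient here but could not account for thirteen.

You may conclude that about a third of the enrolled patients have photographically visible anomalies on both sides, scored reproducibly. For 13 of 40, the 95% interval is roughly 20 to 48%, probably wider than the biases above. This is a reasonable estimate for your clinic if enrolment is representative, and perhaps a slight undercount. State the definition and list what qualified the milder side, because a contralateral tag counts here, and the figure does not mean that a third have bilateral jaw hypoplasia or apply automatically outside a referral clinic.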